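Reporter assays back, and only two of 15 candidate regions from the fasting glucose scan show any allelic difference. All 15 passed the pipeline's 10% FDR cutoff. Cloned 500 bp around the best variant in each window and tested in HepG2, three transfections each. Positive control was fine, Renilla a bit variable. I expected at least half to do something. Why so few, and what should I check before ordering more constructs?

Most likely you haven't cloned the causal variants, and two of 15 isn't surprising for this design. The 10% FDR applies to association of the windows, and the best variant is often just a linked marker. I'd check these before ordering:

1. Revisit variant choice. Fine-map each region and list the credible set, or proxies with r² above 0.8. Prioritise those in open chromatin, and set aside signals explained by coding or splice variants.

2. Check the cell type. Many fasting glucose loci act in islets. Compare islet and liver chromatin and eQTL data, then try your existing constructs in MIN6, INS-1 832/13 or EndoC-βH1 cells.

3. Look at your confidence intervals. Allelic effects are often only 1.2 to 1.5-fold, which three noisy transfections can miss. Repeat the promising ones, including both hits, in about six independent transfections with two plasmid preps per allele. A strong positive control doesn't show that you can detect small differences.

4. Compare each fragment with empty vector. If neither allele is active, suspect cell type or missing context, and try about 1 kb or the native promoter. If both are equally active with tight intervals, try other variants.

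Start with that last comparison, since you may already have the data. For convincing regions that stay silent, use CRISPRi at the native locus.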